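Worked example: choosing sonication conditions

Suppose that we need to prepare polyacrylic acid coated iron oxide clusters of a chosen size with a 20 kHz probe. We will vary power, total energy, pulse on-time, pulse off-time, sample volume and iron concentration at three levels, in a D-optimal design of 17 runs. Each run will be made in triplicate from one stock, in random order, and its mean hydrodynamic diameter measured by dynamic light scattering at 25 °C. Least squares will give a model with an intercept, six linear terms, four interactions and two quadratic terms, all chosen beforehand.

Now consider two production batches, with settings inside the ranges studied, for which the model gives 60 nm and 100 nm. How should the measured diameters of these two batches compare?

Your comparison depends on whether the model predicts new settings and whether the measured diameter really follows cluster size.

Thirteen coefficients from 17 distinct settings could look like a recipe for fitting noise. However, the terms were chosen beforehand, the design was selected to estimate them efficiently, and you are predicting within the studied ranges. The 51 preparations give 34 degrees of freedom for pure error and four for lack of fit. That is a modest check on missing curvature, but erasing your predicted gap would require a 40 nm error in the difference. If preparations repeat to roughly 5 nm, prediction errors of roughly 5 to 10 nm per batch are more plausible. Total energy may give diminishing returns that the model only approximates, but this is more likely to shift the values than reverse their order.

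Light scattering responds to diffusion and weights large particles heavily, so residual aggregates or debris from the probe tip could inflate the diameter. Iron concentration could also affect the reading through particle interactions, unless you dilute samples into a common medium. Here, though, iron oxide clusters scatter strongly, coarse tip debris tends to settle, and the polyacrylic acid coating resists reaggregation. The model was also fitted to the same readout you will use for production, so consistent measurement biases are already included. If sonication did nothing to the clusters, you would see diameters close to the stock value throughout, with little to generate a 40 nm predicted difference.

You should expect the batch predicted at 60 nm to measure clearly smaller than the one predicted at 100 nm, with each near its prediction. That means a difference of about 40 nm and a ratio of about 0.6, assuming comparable stock and the same probe and measurement conditions. Use the fitted model's prediction intervals to set the actual tolerances.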